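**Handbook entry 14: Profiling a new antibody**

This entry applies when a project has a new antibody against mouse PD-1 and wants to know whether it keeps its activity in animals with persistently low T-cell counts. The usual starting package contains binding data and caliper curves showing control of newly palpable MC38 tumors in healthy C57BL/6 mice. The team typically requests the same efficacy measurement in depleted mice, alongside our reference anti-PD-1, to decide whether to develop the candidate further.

Establish the assay with the reference antibody first. Newly palpable MC38 can respond despite severe depletion, so copying the original conditions could make an ordinary candidate look unaffected by lymphopenia.

1. **Prepare depleted and sham hosts.** For depletion, follow 200 µg intraperitoneal anti-Thy1.2 with thymectomy after one week. Rest the mice six weeks and require blood T cells under 20% of normal, because MC38 may not reveal milder deficits.
2. **Inoculate the thigh subcutaneously with 100,000 MC38 cells.** This site permits body shielding if irradiation becomes necessary.
3. **Pilot antibody alone at several sizes, including 100–200 mm³.** Use both hosts and isotype controls. Laboratories differ on whether established tumors respond, and a size that separates the hosts spares the animals further treatment.
4. **If none does, add chemoradiotherapy.** Randomize at 100–150 mm³ (length × width²/2), and give every arm 12 Gy locally and cisplatin once at 4 mg/kg intraperitoneally on this day 0. Resistant tumors can then respond to blockade in shams while remaining unresponsive in depleted mice, probably because antigen release makes nodal T-cell expansion limiting.
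5. **Dose on days 2, 5 and 8.** Use 10 mg/kg reference antibody or isotype intraperitoneally. The isotype arms show what chemoradiotherapy achieves by itself.
6. **Validate before adding the candidate.** The supporting evidence is narrow and may not transfer to our colony or another antibody. Require transient slowing in shams plus a clear antibody benefit. If both hosts benefit alike, make the setting more demanding.
7. **Measure three times per week until the approved humane endpoint.** Use a mixed model of log volume, whose host × treatment × time term tests whether benefit differs between hosts.
8. **Examine satellite mice on days 6, 9 and 12.** Count tumor CD8 cells with and without PD-1, since bystanders can preserve totals. Record absolute CD44-positive, PD-1-positive CD8 numbers in draining nodes, since percentages may stay level.
9. **Document every condition tried.** Results obtained after chemoradiotherapy support claims about that combination only.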